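Does a challenge keep working because we keep applying it? People facing a laboratory stress test for a second time may no longer brood afterwards, although their hearts still race. Possibly the ordeal has lost its novelty.

Similarly, a drug that neutralises acidic cell compartments can sharply cut virus yield when added midway through infection, yet leave it normal when present throughout. The cells possibly compensate. In both cases, previous exposure goes with a smaller effect.

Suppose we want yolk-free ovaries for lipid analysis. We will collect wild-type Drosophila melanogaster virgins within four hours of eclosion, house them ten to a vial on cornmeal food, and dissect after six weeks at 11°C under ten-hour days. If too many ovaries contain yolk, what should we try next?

The harvest follows a long, unbroken treatment, and responses to such treatments often fade, probably through adaptation. Cold corresponds to the lingering drug, and the steady thermometer to the racing pulse: it cannot vouch for the response we want. Extending the chill would probably waste weeks and yield still more yolk.

The best time has to be learned from the flies. About half have yolk within one to two weeks, few near week three, and about half again by weeks six to nine, without rewarming. Try three weeks next, and locate your strain's window by dissecting four groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9. Count any egg chamber at stage 8 or beyond as yolk, and harvest for lipids where the fewest females have one.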